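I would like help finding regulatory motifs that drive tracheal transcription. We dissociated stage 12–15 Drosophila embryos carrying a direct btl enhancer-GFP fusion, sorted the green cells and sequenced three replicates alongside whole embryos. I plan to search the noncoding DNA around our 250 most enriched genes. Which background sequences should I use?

Use expressed, unenriched genes matched for sequence length and GC content, but first establish that your foreground is tracheal. Besides trachea and midline, the btl enhancer labels amnioserosa, lateral ectoderm and endoderm. The sorter collects them all, so your best motif could belong to amnioserosa, even after you remove midline genes.

1. Image your construct at high gain through whole embryos at stages 12–15, listing every green tissue.
2. Measure sorted-to-embryo ratios by qPCR for trachealess, a marker of each other green tissue, and mesodermal twist. Trachealess may rise only about twofold, though its expression elsewhere prevents a direct purity estimate.
3. If other labelled tissues are enriched as strongly as trachea, sort again with another enhancer or two labels overlapping only in trachea, validated in the same way. This matters most. Persistent twist suggests carryover, which tighter gates may reduce.
4. If you cannot repeat the sort, treat the 250 genes as candidates from reporter-positive cells.

Run the motif search on genes whose tracheal expression is confirmed by staining.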